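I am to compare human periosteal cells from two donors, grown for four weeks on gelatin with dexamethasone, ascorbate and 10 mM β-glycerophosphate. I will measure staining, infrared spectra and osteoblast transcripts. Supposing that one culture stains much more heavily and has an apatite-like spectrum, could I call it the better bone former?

I would be judging by quantity under forcing conditions, where rapid accumulation often sacrifices order. Thick implant coatings wet beautifully yet can scar worse than bare implants, probably because they grow rough. My darker culture might similarly just liberate more phosphate and collect more precipitate, so I could pick the wrong winner.

In marrow cells, release from β-glycerophosphate varies with donor, culture age and feeding, and free phosphate shifts the transcripts as well. Other groups' findings are mixed, and for periosteum I can only suspect it. I will add cultures with sodium phosphate at pH 7.4, titrated around 3 mM, and assay calcium and phosphate colorimetrically in acid extracts. If the molar ratio is far below 1.63, I will record probable precipitation despite the spectrum.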